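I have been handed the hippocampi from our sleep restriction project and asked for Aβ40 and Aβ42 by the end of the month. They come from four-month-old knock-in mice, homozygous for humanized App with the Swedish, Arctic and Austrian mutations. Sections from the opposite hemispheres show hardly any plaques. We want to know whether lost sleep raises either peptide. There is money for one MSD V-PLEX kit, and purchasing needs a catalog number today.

My instinct is 6E10, since Arctic changes a residue where 4G8 binds. But that only tells me affinity might suffer. Detection also depends on background, accessibility and which peptide forms are there. For young homozygous brain like ours, 4G8 is reportedly more sensitive, so I'll order that. The support is slim, with no known margin. If I can borrow 6E10 wells, I'll run identical pools on both and see which stays quantifiable further down a dilution series.

I'll homogenize in Tris-buffered saline, spin for an hour at 100,000 g, and give the pellets three hours in 5 M guanidine. My pilot will start with neat soluble extract and guanidine extract at 1:20, the latter against standards containing 250 mM guanidine. Each peptide needs to pass linearity and spike recovery.

I still can't take the concentrations literally, because 4G8 may under-read the mutant. Every mouse is homozygous, so that factor should drop out of the restricted-to-rested fold change. I'll lead with that and Aβ42/Aβ40. Absolute claims would need synthetic Arctic standards.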